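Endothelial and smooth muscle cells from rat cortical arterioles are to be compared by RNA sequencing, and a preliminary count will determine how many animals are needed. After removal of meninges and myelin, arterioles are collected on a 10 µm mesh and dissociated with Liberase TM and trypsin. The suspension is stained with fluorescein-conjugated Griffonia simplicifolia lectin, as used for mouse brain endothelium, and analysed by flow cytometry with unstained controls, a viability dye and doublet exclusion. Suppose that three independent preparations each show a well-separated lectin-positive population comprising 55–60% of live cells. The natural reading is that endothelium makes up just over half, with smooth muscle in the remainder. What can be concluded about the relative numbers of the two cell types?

The percentage measures lectin binding among cells that survive preparation, so converting it to cell numbers requires that each step treat the two types as intended.

Dead cells, autofluorescence and doublets are addressed by the viability dye, unstained controls and gating. Three concordant preparations make chance an unlikely explanation, although they would reproduce any systematic bias.

The mesh collects arterioles, but it can also retain long or branched capillary fragments, which contribute endothelium and pericytes. The enzymes release cells, but they also cleave surface glycoproteins and need not liberate both types equally. Clear separation argues against a general loss of staining, yet says nothing about unequal recovery. Even correctly identified cells would therefore give a recovered yield, which may differ from the proportion in the vessel wall.

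The lectin is the decisive step. It recognises sugars, chiefly terminal α-galactose, whose distribution varies with species and cell type. Its use in mouse therefore does not establish specificity in rat. It binds rat microglia and macrophages, and perivascular macrophages lie along the very vessels being collected. Nothing stated excludes binding to some smooth muscle cells either. Unstained controls cannot reveal this, because such binding is real and could give an equally distinct peak. The negative fraction is likewise unidentified and may include pericytes, fibroblasts and glia.

These uncertainties could reverse the ranking. If a quarter of the positive cells were non-endothelial, endothelium would be only about 43% of the total, while smooth muscle could be more or less abundant than that.

Thus 55–60% of recovered live cells bind the lectin, but the ratio of endothelium to smooth muscle remains undetermined. Before animal numbers are fixed, both fractions from one preparation should be sorted and stained for ERG, smooth muscle myosin heavy chain and Iba1, and the calculation based on the verified yield of the scarcer target cell.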